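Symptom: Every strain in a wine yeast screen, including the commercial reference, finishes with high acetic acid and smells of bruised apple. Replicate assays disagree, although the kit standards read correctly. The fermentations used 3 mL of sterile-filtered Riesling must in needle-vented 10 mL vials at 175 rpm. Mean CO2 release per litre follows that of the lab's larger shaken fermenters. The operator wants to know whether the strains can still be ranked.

The usual response is to trust the matching curves and add replicates, but this only measures a distorted fermentation more precisely. Mean CO2 release can look right while the end products are badly wrong.

Likely cause: Shaking probably introduces oxygen, and it makes small vials less consistent. Its effect on acetic acid depends on fill. The acid generally falls with 5 mL, yet with 3 mL it climbs steeply along with acetaldehyde.

Remedy: Set this ranking aside and repeat with 5 mL per vial, unshaken, which has the best repeatability of the options tested. Use tight caps, 26G vents and 24 °C. Verify that residual sugar is below 1.5 g/L before comparing products.

Confirmation: Experience varies between laboratories, so run the old and new conditions together, using four strains and six replicates. Look for smaller within-strain coefficients of variation (100 × SD / mean), with total CO2 loss below about 3%. Concentrations should return to roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.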